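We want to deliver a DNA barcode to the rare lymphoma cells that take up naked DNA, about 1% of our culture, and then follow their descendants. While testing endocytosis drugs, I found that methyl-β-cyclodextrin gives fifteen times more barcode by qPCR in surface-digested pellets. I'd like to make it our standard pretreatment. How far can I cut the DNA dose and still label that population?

Keep your DNA dose until you know which cells received the extra barcode. The drug has probably made ordinary cells permeable, which surface digestion does not reliably correct. You could end up tracing the wrong population.

Your gain is about r + kd/f: relative uptake in the intended cells (r), plus the newly leaky fraction (d) times its relative load (k), divided by the target fraction (f). If 15% leak at equal load, you get fifteenfold with no genuine uptake at all.

Expose cells to fluorescent barcode and an impermeant stain simultaneously, at several drug concentrations including zero. Strip with protease and confirm internal localization confocally. Read f from untreated cells, d from added staining and k from barcode brightness. Be suspicious if the labeled fraction climbs above 1%.

Consider pretreatment only if a gain persists when kd/f is negligible in your own line, since results from other lines may not transfer. This estimate has not been validated, so also compare sorted intact cells by qPCR. If the gain vanishes, drop the drug.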